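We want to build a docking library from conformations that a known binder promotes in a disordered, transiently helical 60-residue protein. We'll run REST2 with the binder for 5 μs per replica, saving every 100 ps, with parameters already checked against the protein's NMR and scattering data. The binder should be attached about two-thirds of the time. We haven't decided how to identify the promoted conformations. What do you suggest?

Overcollapse from the force field is the usual fear, but your check against scattering data addresses that.

"Promoted" needs a baseline, and the handiest one is the remaining third of the same trajectory. Yet what remains after a selective process can be short of whatever was selected. Measured against it, perfectly ordinary states look enriched.

In your case, compact conformations could be scarce among the unbound frames. You would then fill the library with structures chosen just for being small, although they might be equally common without the binder.

Unbound frames can average about 1 Å more in radius of gyration (Rg) than a ligand-free simulation, even when convergence looks good, and that can be all of the apparent compaction. Capture of compact shapes is the probable explanation, though it isn't established.

So simulate the protein alone too, for about 5 μs per replica with the same force field, box and ladder. From the unscaled replicas, plot −RT ln P(Rg, Sα) for the ligand-free and bound ensembles, where Sα smoothly counts helical six-residue windows. You need both axes because compact helical states can gain weight while mean Rg is unchanged. Put the Sα cutoff just above the main ligand-free minimum and the Rg cutoff around the compact basin. Draw your docking structures from that region only if its bound population exceeds its ligand-free population beyond error, and still does when you shift both cutoffs.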